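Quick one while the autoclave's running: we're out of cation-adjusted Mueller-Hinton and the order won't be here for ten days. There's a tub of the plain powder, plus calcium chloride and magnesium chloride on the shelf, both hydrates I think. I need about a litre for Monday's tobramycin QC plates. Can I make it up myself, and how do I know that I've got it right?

Yes, supplementing plain broth is standard practice. You're aiming for 20 to 25 mg/L calcium and 10 to 12.5 mg/L magnesium.

1. Check the labels for the hydrates, and that the powder is broth rather than agar.
2. Dissolve 3.68 g calcium chloride dihydrate (or 5.47 g hexahydrate) in water to 100 mL. Separately, make 8.36 g magnesium chloride hexahydrate up to 100 mL. Filter sterilise both. Each contains 10 mg/mL of the cation.
3. Make a litre of broth, autoclave it and chill it before supplementing, as heat can precipitate the cations.
4. Look up the lot's certificate of analysis and add only the shortfall, at 0.1 mL of stock per 1 mg/L needed. Without a certificate, start with 2 mL of calcium stock and 1 mL of magnesium.
5. Check that an aliquot is pH 7.2 to 7.4 at room temperature, and incubate another for sterility.

To confirm it's right, test tobramycin against Pseudomonas aeruginosa ATCC 27853, ideally before Monday. The MIC should be 0.25 to 1 µg/mL. With a sound inoculum and drug stock, a high MIC suggests excess cations and a low one too little. Keep some broth unsupplemented so you can adjust either way. If it still fails, borrow ready-made broth from a clinical lab.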